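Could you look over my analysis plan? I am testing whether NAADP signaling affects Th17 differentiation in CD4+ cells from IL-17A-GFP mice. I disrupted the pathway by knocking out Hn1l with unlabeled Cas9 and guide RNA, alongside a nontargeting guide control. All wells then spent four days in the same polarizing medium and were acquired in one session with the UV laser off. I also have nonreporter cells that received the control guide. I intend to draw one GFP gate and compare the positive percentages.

Use the single gate as you planned. Select live single cells, place the GFP cutoff at a fixed point on your nonreporter control, such as its 99.5th percentile, and apply it to both the knockout and control reporter samples. Compare the percentages across independent cultures, pairing samples that came from the same mouse.

A shared gate becomes misleading when a treatment adds fluorescence of its own. In NAADP work, that can happen with the antagonist trans-Ned 19, which can contribute signal to the GFP channel even with the UV laser off. Negative cells then drift over the vehicle cutoff as the dose rises, and each concentration needs a gate set on equally treated GFP-negative cells.

You disrupted the pathway genetically, with unlabeled reagents, and every well had the same medium. No group was loaded with a fluorescent compound, so there is no such signal to correct. Make your ordinary checks of editing efficiency, viability and proliferation, and report the difference in reporter frequency as measured.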